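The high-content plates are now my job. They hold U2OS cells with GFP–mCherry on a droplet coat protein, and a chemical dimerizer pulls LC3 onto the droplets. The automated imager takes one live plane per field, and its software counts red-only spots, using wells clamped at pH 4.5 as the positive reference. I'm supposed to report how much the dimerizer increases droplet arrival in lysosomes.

A tandem reporter turns red-only when its surroundings quench GFP, and lysosomes overloaded with lipid may not get acidic enough. Delivered droplets could therefore stay yellow, particularly in dimerizer wells, shrinking the apparent effect. My clamped wells would look perfect either way.

So I need to learn how often the software recognizes a droplet that really is inside. I'll collect z-stacks from treated wells and matched controls that cannot recruit LC3, adding far-red LAMP1 and a blue lipid stain. A complete LAMP1 shell will define "inside."

Positive will mean a background-corrected mCherry/GFP ratio above the 99th percentile in neutralized wells. Each treatment gets its own sensitivity s, from enclosed droplets, and false-positive rate b, from free ones. Its overall positive fraction p becomes (p − b)/(s − b). If that denominator is tiny, I'll just count shells.

I also can't image what has left. Spare wells will go to surface LAMP1 staining and triglyceride assays on cells and six-hour serum-free medium. If those indicate exocytosis, I'll report current residence and say that total arrival is higher.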